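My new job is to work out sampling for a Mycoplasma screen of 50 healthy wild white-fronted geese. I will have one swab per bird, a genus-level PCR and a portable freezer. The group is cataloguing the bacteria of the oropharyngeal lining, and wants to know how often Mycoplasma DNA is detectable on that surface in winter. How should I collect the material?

I can stop worrying about warm samples, given the freezer.

The obvious throat swab gives me pause, because sampling one surface overlooks microbes living on another and so undercounts colonised animals. That is a real problem in these geese. Healthy wild birds commonly carry Mycoplasma in the cloaca, and anyone seeking carriers should swab there, since the throat misses most of them.

But I haven't been asked to count carriers. A goose with a positive cloaca and a negative throat is, for this catalogue, correctly scored as negative. However many such birds we handle, the answer stays the same.

So I will rub a sterile synthetic swab over the oropharyngeal lining, freeze it in transport medium and run the PCR with routine controls. I will report positives over birds tested as the oropharyngeal detection rate.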